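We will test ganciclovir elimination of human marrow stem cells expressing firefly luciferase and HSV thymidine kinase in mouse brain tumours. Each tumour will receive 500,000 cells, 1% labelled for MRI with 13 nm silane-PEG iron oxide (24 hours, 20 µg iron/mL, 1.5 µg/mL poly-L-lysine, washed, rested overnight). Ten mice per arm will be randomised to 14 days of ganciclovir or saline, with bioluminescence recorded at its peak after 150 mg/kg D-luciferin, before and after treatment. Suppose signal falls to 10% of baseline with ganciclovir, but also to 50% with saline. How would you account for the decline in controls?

Let's start with what makes the light. We need living cells that express luciferase and have ATP, oxygen and luciferin. A halving in the saline arm means either fewer such cells or less light from each.

We might suspect the iron oxide, since iron loading or poly-L-lysine can stress cells, and the particles absorb light. But we have labelled only 5,000 of the 500,000 cells. If every one died or went dark, we would lose about 1% of the signal, and we need to explain 50%. The label would have to affect roughly fifty times as many cells as carry it. After washing and an overnight rest, there should be little free material, and the small iron load is an implausible source of that much toxicity or shading. Any absorption was also present at baseline.

Could we be getting less light per cell? Over two weeks, a growing tumour can alter perfusion, oxygenation and the depth of the graft, and reporter expression can weaken. Recording at the peak handles shifts in luciferin timing, though not every change in delivery. These effects may contribute, so we shouldn't treat 50% as an exact cell count, but nothing here points to them as the main cause.

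Now we consider the graft itself. Marrow stem cells generally proliferate little after implantation, and many die from poor nutrient supply, loss of attachment and host responses. Human cells in a mouse face microglia and macrophages even if the host is immunodeficient. Losing half in two weeks is unremarkable.

So we would attribute the control decline mainly to ordinary loss of transplanted cells, independent of ganciclovir and with a negligible contribution from the label. The saline arm measures that background for us. Comparing 10% with 50%, ganciclovir leaves one-fifth of the signal otherwise expected, a reduction of about 80%, consistent with substantial but incomplete elimination.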